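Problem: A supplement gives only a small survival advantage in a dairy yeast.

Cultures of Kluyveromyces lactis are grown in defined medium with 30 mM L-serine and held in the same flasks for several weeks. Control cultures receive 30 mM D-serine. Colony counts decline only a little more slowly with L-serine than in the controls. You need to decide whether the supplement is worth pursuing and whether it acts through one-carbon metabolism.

Most people first add replicates to sharpen the comparison. That cannot reveal whether both isomers are prolonging survival. In Saccharomyces cerevisiae, D-serine can do nothing at 5 mM yet give a moderate benefit at 10–30 mM, so using it as the baseline understates what L-serine does. That pattern is known from just one strain and medium. Check your yeast as follows.

1. Add untreated cultures, which is the most important correction. Alongside them, run each isomer at 5, 10, 20 and 30 mM, with at least three independent cultures per condition.

2. Calculate differences in mean lifespan, with confidence intervals, at every dose. L minus untreated gives the full benefit. D minus untreated shows whether the control is active. L minus D gives the advantage specific to the L form.

3. Test whether D-serine restores growth of a serine biosynthesis mutant in medium lacking serine. Failure means that it cannot replace the nutrient, but it may still be degraded or act in another way.

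4. Measure pH and acetic acid separately, because one can change without the other. D-serine can extend survival without shifting pH, so an unchanged reading does not validate the control.

5. Include an osmolarity-matched culture to assess the effect of extra solute.

6. Test one-carbon pathway mutants at a dose where only L-serine works, if you find one, and then at higher doses. A gene required at a low dose may be dispensable at 30 mM. Compare each mutant with its own untreated cultures, since the deletion may itself lengthen life. If glucose restriction extends the parent's lifespan, check that the mutant still responds to it.

Judge the supplement by its gain over untreated cultures. If D-serine also helps, report its mechanism as unknown and possibly shared with high-dose L-serine. Repeat the dose series if you change the medium, buffer it or transfer the cells to water.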